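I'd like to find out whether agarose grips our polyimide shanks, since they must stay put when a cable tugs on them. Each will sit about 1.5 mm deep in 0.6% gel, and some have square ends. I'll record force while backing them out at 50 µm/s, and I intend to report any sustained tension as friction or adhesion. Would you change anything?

Your interpretation is sound. The reading that needs care is a force that rises on the way in. During short insertions into agarose, square polyimide ends open conical cracks and meet far more force than sharp, thin tips, despite burying less shaft. Experience varies between labs, so anyone explaining that rise should first image the crack and test for friction.

You are measuring tension on the way out. Any gel compressed beneath the tip would push the shank toward the surface, so it cannot supply a lasting force that holds the shank in. A sustained pull therefore reflects friction or adhesion, whichever end the shank has.

Zero the load cell with the probe clear of the gel, and confirm which sign means tension. Use a fresh site for every run, and keep the waiting time and withdrawal speed the same throughout. Take several traces per design, and report the sustained pull as friction or adhesion, just as you proposed.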